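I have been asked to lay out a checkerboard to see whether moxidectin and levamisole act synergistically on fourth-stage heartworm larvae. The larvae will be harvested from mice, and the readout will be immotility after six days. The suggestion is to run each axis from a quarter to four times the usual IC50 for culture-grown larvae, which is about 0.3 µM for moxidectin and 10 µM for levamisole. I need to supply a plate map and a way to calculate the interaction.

A synergy score depends on the single-drug curves, and this grid would miss both. Its axes stop at 1.2 and 40 µM. Mouse-reared larvae need tens of micromolar moxidectin and remain fully motile in 100 µM levamisole. Cultured larvae are far more sensitive, probably through frailty from poor development.

I will first test each drug alone for six days on a few age-matched larvae from each source, with matched vehicle. Moxidectin gets 0.3, 3, 30 and 90 µM, and levamisole gets 10, 100, 1,000 and 3,000 µM, minus anything that precipitates. Then I can refine each mouse-reared IC50, centre its axis there and check that the mixtures dissolve.

For mixtures giving 50% immotility, I will divide each drug's concentration by its own mouse-reared IC50 and add the two fractions. Sums well below one point to synergy.

Levamisole may never reach 50%. In that case, I will report its IC50 as above the top usable dose and ask whether fixed levamisole doses shift the moxidectin curve. The plate map waits for the single-drug pilot.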